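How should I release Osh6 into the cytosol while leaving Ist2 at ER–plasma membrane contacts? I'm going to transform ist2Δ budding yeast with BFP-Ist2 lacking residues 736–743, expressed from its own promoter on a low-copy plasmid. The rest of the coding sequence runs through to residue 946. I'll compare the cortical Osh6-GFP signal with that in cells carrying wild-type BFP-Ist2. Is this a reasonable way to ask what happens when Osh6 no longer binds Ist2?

**Best answer:** Yes, Δ736–743 is the appropriate binding mutant, and wild-type Ist2 on the same vector is the right comparison.

Ist2 deletions become troublesome when they remove a membrane anchor. In particular, the BFP-tagged protein without residues 878–946, which bind the plasma membrane, mislocalizes and looks aggregated in ist2Δ cells. Not every lab sees the same thing, so people who make that cut need to examine their own construct under the microscope before interpreting a phenotype.

Your deletion takes eight residues out of the Osh6-binding region, within the tail. The transmembrane domain still holds the protein in the ER, and the C-terminal end is still there to bind the plasma membrane. The tail also stays nearly its full length, so you aren't making the linker too short. You are removing the interaction with Osh6 while keeping the tether, which is just what your question requires.

Go ahead with the two plasmids, and read the difference in cortical Osh6-GFP as the effect of losing Ist2 binding.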